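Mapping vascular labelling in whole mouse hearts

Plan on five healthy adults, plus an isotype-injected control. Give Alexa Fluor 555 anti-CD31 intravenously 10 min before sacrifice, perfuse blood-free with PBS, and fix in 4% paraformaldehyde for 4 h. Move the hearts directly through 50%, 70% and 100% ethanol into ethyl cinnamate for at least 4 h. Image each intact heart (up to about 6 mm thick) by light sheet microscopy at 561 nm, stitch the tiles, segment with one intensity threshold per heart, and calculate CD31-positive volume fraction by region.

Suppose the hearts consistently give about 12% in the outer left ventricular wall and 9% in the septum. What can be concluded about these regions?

Ethyl cinnamate reduces scattering by matching refractive index, but it does not remove pigment. Perfusion washes out blood while leaving myoglobin inside the muscle, and this protocol has no bleaching step. Could that matter at 561 nm? Haem absorbs both the excitation and emitted light, and fixed myocardium autofluoresces, so signal and background will both change over millimetres of tissue.

The outer wall lies at the surface, whereas much of the septum lies roughly 2–3 mm deep. A single threshold will widen bright superficial vessels and narrow or miss dim deep ones. Since volume scales with diameter squared, apparent narrowing of only about 13% turns 12% into 9%. All five hearts share this geometry, and the isotype control cannot measure loss of specific signal.

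These numbers therefore do not establish that the septum is less vascular. Add peroxide bleaching before clearing, check vessel contrast against depth, and segment against local background. Then compare both regions in physical cross-sections, where their optical paths are equal.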